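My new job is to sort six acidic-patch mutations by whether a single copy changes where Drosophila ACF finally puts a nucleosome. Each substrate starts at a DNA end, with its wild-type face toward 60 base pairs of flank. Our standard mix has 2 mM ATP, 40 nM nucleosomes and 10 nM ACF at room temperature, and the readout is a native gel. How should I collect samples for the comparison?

This is a comparison of final outcomes among variants that may get there slowly. If I take my timing from the normal case, two samples can match simply because their difference hasn't developed. Carboplatin assays have this weakness: resistant and sensitive cancer cells can look alike at three days, probably because fatally damaged cells are still being counted.

Wild type will center and stay there. A mutant with a disabled patch will also center, but only in passing, since ACF keeps moving it toward its good face. With less remodeler than nucleosome, the departure takes overnight to days, probably reflecting slow equilibration. An afternoon's gel could therefore clear all six mutations as harmless, including the very ones I'm meant to find.

I won't treat an early centered plateau as a result. Every substrate, wild type included, gets several samples in the first hour and more at 4, 17, 48 and 90 hours, plus a no-ATP tube kept to the end. Each also gets a companion reaction at 100 nM ACF, sampled from 15 seconds, where any rise and fall should appear sooner. I'll classify a mutant as centering normally only if it stays centered both through the late samples and with excess enzyme.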